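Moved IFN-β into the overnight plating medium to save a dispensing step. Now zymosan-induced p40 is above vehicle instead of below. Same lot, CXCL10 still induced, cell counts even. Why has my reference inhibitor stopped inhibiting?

You have most likely turned co-treatment into priming. IFN-β given around stimulation suppresses p40, partly through IL-10, but in mouse macrophages a lead of 8 to 12 hours can raise it, even while IL-10 still rises. The mechanism is unsettled, but overnight exposure may induce feedback regulators such as USP18 and SOCS1 that blunt further signalling, while raising factors such as IRF1 that favour IL-12 production. CXCL10 accumulates overnight, so it doesn't show that IFN-β was still signalling when zymosan arrived.

To confirm this for your cells and stimulus, compare IFN-β overnight, with zymosan, and at both times on one plate, each with matched vehicle and no-zymosan controls and identical medium changes. If only simultaneous addition inhibits, pre-exposure has changed the cells. If redosing restores inhibition, the IFN-β probably primed them and was then depleted or removed in a medium change.

To save the dispensing step, leave IFN-β out of the plating medium and premix it with the zymosan just before use, checking it once against your original schedule.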